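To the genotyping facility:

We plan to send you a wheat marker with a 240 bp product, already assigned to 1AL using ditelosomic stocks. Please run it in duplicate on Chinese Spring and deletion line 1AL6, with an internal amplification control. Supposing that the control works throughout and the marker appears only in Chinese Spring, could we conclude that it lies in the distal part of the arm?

Your inference rests on a single old stock, and such stocks can hold material that their descriptions leave out. That is true of this one. Although 1AL6 nominally ends at fraction length 0.56, it keeps some markers that are missing from 1AL3, which ends at 0.61. A band in it can therefore make a distal marker look proximal.

To mislead you, however, the leftover DNA has to produce a band, and you are asking about a missing one. Extra template cannot take a product away, and your arm assignment excludes a loss on some other chromosome.

So yes, that result would support a distal position. We will run the two DNAs as requested, with no additional lines, and you can score the absence in the ordinary way.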